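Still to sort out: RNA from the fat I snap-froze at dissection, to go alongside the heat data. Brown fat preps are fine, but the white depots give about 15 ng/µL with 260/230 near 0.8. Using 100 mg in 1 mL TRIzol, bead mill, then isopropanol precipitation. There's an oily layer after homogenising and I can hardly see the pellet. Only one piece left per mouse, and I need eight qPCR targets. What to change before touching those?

Remove the oil before adding chloroform, and add a carrier. White fat yields little RNA, so tiny pellets are easily lost and residual guanidine or phenol dominates the 260/230. Practise on spare fat first.

1. Homogenise straight from frozen, using 1.5 mL TRIzol per 100 mg.
2. Spin at 12,000 g for 10 minutes at 4 °C. Transfer the pink liquid from beneath the fat, repeating if oil follows.
3. Add 0.2 mL chloroform per mL TRIzol, shake and spin for 15 minutes. Re-extract the aqueous phase with an equal volume of chloroform.
4. Add 15 µg GlycoBlue and an equal volume of isopropanol to the aqueous phase. Leave for 10 minutes, then spin for 20.
5. Wash twice with 75% ethanol, briefly air-dry and dissolve in 15 µL water.

If the practice prep is still dirty, put the aqueous phase through an RNeasy Lipid Tissue column as directed, with on-column DNase.

Your existing preps may already be enough: 10 µL provides about 150 ng, which usually covers eight reasonably expressed targets plus references. Confirm the concentration by Qubit, since phenol inflates absorbance readings, then test a fivefold RNA dilution through reverse transcription and qPCR. A shift of about 2.3 cycles argues against inhibition, and you may not need those last pieces.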